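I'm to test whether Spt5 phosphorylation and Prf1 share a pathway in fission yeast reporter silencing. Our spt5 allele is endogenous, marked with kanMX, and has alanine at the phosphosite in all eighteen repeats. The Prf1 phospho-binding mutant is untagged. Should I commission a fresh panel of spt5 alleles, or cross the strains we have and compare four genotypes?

An allele rewritten throughout an array makes me ask what else changed during construction. A lost stretch of repeats can be harmless alone yet remove the buffering that conceals a combined defect. On a seven-repeat Spt5 array, this pair shows strong synergy and so seems to occupy separate pathways.

But that requires missing repeats, and eighteen is the native number. My double mutant will carry just the two intended changes, so a new panel would be wasted effort. I'll cross what we have and score wild type, both singles and the double across biological replicates. If the double resembles the stronger single, within reasonably tight uncertainty, I'll take that as support for a shared pathway.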